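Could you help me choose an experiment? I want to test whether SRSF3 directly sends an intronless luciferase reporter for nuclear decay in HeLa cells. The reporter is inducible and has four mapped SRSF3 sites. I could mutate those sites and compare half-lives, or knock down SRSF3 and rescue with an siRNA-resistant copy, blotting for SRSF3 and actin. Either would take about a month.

Your options differ in how much they take away. When several functions depend on one component, removing it disables them together, and the one you had in mind gets the credit. Even replacing tyrosines to stop a bacterial kinase being phosphorylated can mislead, probably because a contact between subunits goes too.

Your knockdown would remove both SRSF3 on the reporter and whatever SRSF3 sustains elsewhere. Rescue should restore both, so a convincing result could still exaggerate direct targeting.

In HeLa, losing SRSF3 also lowers the exosome adaptor NEXT, and that alone might stabilize your reporter. I would therefore mutate the sites, leaving NEXT intact. Direct targeting predicts slower decay, but follow nuclear and cytoplasmic RNA, since SRSF3 also promotes export. If you add the knockdown, put the NEXT subunits RBM7, ZCCHC8 and MTR4 on the western, and if they drop, state that the stabilization may be indirect.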